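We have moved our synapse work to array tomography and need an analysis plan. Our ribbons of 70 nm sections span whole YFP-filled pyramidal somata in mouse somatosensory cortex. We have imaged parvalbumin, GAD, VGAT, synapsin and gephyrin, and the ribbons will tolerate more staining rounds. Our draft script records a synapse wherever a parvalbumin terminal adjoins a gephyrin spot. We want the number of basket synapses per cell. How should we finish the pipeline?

Each spot in your images appears because enough protein was accessible in that section to give signal above background. Somatic inhibitory synapses vary greatly in gephyrin content, and roughly a fifth to a third can fall below detection even with thin sections. These tend to have smaller boutons, so your script would return too few synapses and favour large ones.

The most important change is to stain another round for the GABA-A receptor α1 subunit and let that supply the postsynaptic evidence.

1. Register the rounds, reconstruct each soma from YFP, and hide gephyrin.
2. List all parvalbumin-positive, VGAT-positive boutons touching the soma. Repeat with several minimum sizes, since a strict cutoff preferentially removes boutons without gephyrin.
3. Require GAD, VGAT and synapsin together on at least two consecutive sections.
4. Accept a synapse when adjacent α1 lies between that bouton and the soma on at least one section. Contact alone would admit terminals serving neighbouring cells.
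5. Reveal gephyrin, inspect every section through each contact, and mark it detected or undetected.
6. Report appositions, receptor-confirmed synapses and the gephyrin-positive fraction for each cell and mouse. That fraction varies too much for a fixed correction factor.

As a rough check, expect about 100 apposed boutons on a layer 2/3 soma and 125 in layer 5. Most confirmed synapses should show gephyrin, but do not lower thresholds to make them all do so. Strong signal at dendritic synapses in the same sections argues against a failed stain.

These expectations rest on limited material, and findings elsewhere are mixed. Check some negative contacts in your own tissue, ideally by correlated electron microscopy, before presenting absolute numbers. Undetected gephyrin may simply be scarce, and it does not mean that a synapse is silent.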